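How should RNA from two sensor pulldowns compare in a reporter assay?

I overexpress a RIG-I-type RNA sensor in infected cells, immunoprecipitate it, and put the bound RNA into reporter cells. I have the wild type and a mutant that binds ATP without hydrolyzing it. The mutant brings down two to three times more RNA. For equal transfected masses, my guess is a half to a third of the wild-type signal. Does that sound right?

For RIG-I itself, expect the mutant sample to do almost nothing while the wild-type sample stimulates clearly.

Your estimate treats the extra RNA as an addition to an unchanged viral load on the beads. But a cell contains a limited amount of sensor and an enormous amount of host RNA. Hydrolysis is how RIG-I gets off the wrong duplexes. When that fails, it apparently remains parked on them, particularly on 28S rRNA, and little is left to collect viral RNA. The mutant may even signal strongly from those host ligands, but the normal RIG-I in your reporter cells ignores them.

I would run the comparison this way.

1. Establish the assay floor with an irrelevant protein and an RNA-binding mutant, both pulled down from infected cells.
2. Include an ATP-binding mutant, such as RIG-I K270I, to separate the two ATP defects. Its RNA should stimulate about as well as wild type's.
3. Divide RNA yield by recovered protein, and call the mutant-to-wild-type ratio Y. See whether the pulldown's 28S:18S ratio exceeds the input's, as ribosome trapping predicts.
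4. Begin near 250 ng per well in a 24-well plate. Use a wild-type titration to turn background-subtracted signals into relative activity per mass, A.
5. Work out A × Y. Your guess corresponds to about one, whereas I expect far less. If the mutant sits at the floor, state an upper bound.
6. Measure viral RNA before and after pulldown, since an active mutant might have curbed the infection through interferon. Then combine the two RNA samples to see whether one inhibits the response to the other.

The evidence is limited to overexpressed RIG-I, supports no exact fold change, and shows competition only indirectly. Other sensors and endogenous expression levels need their own test.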